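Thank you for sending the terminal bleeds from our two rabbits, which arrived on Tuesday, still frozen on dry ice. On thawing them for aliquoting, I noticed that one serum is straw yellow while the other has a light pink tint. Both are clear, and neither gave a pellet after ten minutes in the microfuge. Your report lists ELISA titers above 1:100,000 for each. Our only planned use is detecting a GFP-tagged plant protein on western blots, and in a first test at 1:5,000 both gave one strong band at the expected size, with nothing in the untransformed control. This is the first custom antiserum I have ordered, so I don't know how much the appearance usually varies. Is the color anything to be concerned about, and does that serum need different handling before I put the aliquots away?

The color is nothing to worry about, and both sera can be handled the same way. Light pink is a little hemoglobin from red cells broken during collection, which is common and doesn't harm the antibodies. Your clean blots confirm that both work.

Keep the two rabbits' sera separate, and freeze aliquots of about 50 to 100 µL for routine use, with the bulk in larger tubes, at −20°C or preferably −80°C. Avoid frost-free freezers and repeated thawing. A working aliquot will keep for months at 4°C with 0.02% sodium azide, but leave azide out of the HRP secondary solution because it inhibits the enzyme.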